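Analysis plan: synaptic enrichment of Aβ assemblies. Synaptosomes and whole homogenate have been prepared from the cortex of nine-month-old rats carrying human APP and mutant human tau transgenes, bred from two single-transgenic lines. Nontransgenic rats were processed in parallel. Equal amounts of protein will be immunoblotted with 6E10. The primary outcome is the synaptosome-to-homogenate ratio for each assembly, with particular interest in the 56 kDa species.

A 6E10 band at about 55 kDa can appear in mouse brain that expresses mutant human tau without any human APP, and size cannot separate it from an Aβ dodecamer. Nontransgenic rats lack both transgenes and would not expose such a signal, so the ratio could reflect where tau fractionates.

We will therefore prepare both fractions identically from age-matched rats of the tau-only parent line. Gels will also carry APP-only and nontransgenic fractions and synthetic Aβ. Parallel membranes will receive secondary alone, to detect IgG near 50 kDa, or antibody to total human tau.

A negative control fraction will be accepted only when it contains no less tau than the corresponding experimental fraction. If it instead shows a primary-dependent band at the position of tau, absent from nontransgenic rats, no Aβ ratio will be reported for that band pending identification. Control intensities will not be subtracted, since tau content may differ.

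The concern rests on an incidental mouse observation and is unverified for these rats. Identification will use tau versus mock immunodepletion and Aβ40 and Aβ42 end-specific antibodies.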